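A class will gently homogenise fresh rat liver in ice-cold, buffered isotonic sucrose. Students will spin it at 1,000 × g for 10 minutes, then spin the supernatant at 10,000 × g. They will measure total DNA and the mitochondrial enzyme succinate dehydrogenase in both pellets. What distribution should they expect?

Osmotic bursting is no concern, because the medium is isotonic. A subtler issue is that the fractions are named by sedimentation alone, and different particles can behave alike, much as a six-subunit protein can mimic a four-subunit one on a sizing column.

For that to upset the prediction, much of the nuclear material would have to escape the first spin. In moth thorax it does, perhaps as small or broken nuclei, leaving a 6,000 × g pellet unenriched in mitochondrial DNA, which is better collected afterwards at 13,000 × g. Gently handled fresh liver, however, releases large, intact nuclei that pellet readily, and is the tissue on which the classical scheme was established.

The class should use the two spins unchanged, expecting most DNA in the first pellet and far more enzyme activity per microgram of DNA in the second.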